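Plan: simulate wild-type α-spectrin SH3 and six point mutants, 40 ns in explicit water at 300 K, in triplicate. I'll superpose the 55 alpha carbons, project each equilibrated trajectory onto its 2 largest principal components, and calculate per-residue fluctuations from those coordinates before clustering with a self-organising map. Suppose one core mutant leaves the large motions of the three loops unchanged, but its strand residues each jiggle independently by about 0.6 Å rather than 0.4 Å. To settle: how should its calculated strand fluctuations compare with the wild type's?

Let's follow the extra jiggle through each step. In the raw trajectory, each strand residue's mean-square fluctuation rises from 0.16 to 0.36 Å². That is an extra 0.20 Å² per residue, or about 0.07 Å² along each axis.

First we superpose. Fitting can absorb some internal motion and spread loop movement into the core, but it removes only six of 165 degrees of freedom, and the loops behave alike in both proteins. Nearly all of our difference survives.

Next we project, which simplifies the data but also filters it. The two largest components favour large, concerted movements, here those of the loops. Independent jiggling has no shared direction. If we take roughly 30 strand residues, we have about 6 Å² of extra variance spread across 90 directions. Two components can capture at most about 0.13 Å² of that, or 2%, and they will capture much less if they point mainly along loop coordinates.

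Could the jiggle become a leading component itself? Its total variance along any one direction is only about 0.12 Å², whereas concerted loop motions would plausibly contribute one to several Å². It would need to be roughly ten times larger in variance to compete. So when we rebuild coordinates from two components, the strands retain little beyond whatever movement accompanies the loops, and that is unchanged. The self-organising map cannot recover what we have already discarded.

We should therefore expect the mutant's calculated strand fluctuations to be almost the same as the wild type's, with both underestimated, despite the real 50% increase. To see 0.6 against 0.4 Å, we should calculate per-residue fluctuations from the full superposed coordinates before projection, preferably fitting on the strands. We can keep the two components for describing loop motion, but should give the map the unprojected fluctuations if we want it to distinguish this mutant.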